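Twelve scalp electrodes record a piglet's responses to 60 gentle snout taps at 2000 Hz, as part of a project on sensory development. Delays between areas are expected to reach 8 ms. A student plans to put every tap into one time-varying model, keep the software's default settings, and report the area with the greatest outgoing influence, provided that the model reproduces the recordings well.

A quick analysis could name the wrong leading area and mistake close fit for confirmation.

Question 1. Why might the plan mislead?

Answer. Spanning 8 ms takes sixteen lags. With so many coefficients, a General Linear Kalman Filter fitted jointly at adaptation constants near 0.02 can absorb noise as connections. It still reproduces the signals, so fit cannot expose the error.

Question 2. What should the student calculate?

Answer. She should fit the taps individually, setting both constants to 0.02–0.05. Each fit's lag matrices give A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), and |A_kj|² / Σ_m |A_km|² measures influence from j to k. She then averages over taps and her band, and totals each site's outflow. Because these values are only lightly validated, she should also test neighboring orders and constants.

Question 3. What does this cost, and what are the alternatives?

Answer. Peaks appear late. Joint fitting tracks faster, but requires antialiased downsampling to roughly 500 Hz with four lags, risking brief interactions. Constants near 0.001 at full rate are less proven and surrender that speed.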